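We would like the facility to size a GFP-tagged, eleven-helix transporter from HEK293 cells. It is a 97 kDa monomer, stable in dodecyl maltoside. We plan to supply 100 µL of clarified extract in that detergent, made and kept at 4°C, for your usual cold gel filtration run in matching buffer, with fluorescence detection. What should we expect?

Sizing a very hydrophobic protein after extraction raises the question of whether the procedure makes the species that it detects. That happens in PCR, where unspliced bZIP60 template can give a product of spliced length, probably because of its hairpins. For proteins like yours, denaturation in hot SDS can create a dominant aggregate band that passes for a glycoform, about 25% above the unexpectedly fast monomer.

That aggregation occurs as the protein denatures, however. Yours stays cold in a detergent in which it is stable, and never meets SDS.

Send it as planned, and we will read the trace normally. Expect a main monomer peak that elutes earlier than a soluble 97 kDa standard would, because the protein carries a belt of detergent.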